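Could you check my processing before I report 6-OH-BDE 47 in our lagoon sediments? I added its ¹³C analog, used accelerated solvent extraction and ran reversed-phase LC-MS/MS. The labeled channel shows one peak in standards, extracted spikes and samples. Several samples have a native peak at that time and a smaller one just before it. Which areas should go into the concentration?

Most people would integrate just the native peak that coelutes with the label, and that is right here. Adding an earlier peak is needed for 6'-OH-BDE 100, whose native and labeled forms both convert to an earlier-eluting product, especially during accelerated solvent extraction. You have a different congener, and its label remains a single peak after extraction. Leave the earlier native peak out, since it may be another isomer. Check the confirmation transition, divide the matching native area by the labeled area, and apply your calibration as usual, reporting spike recoveries alongside.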